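Reading quickly, I'd take a bright spine on a PET scan to mean that radiolabelled cells had settled there. But dying cells spill their radioactive metal, which lodges in bone by itself. A metal-binding drug that gets it excreted removes much of the false signal.

The root imaging problem is related. Some fluorescent reporter escapes into adjacent cells, which then seem to express the gene. Real producers show a network pattern, while recipients are diffusely lit. Both labels remain detectable without the source I'd have credited them to.

Now for my own job.

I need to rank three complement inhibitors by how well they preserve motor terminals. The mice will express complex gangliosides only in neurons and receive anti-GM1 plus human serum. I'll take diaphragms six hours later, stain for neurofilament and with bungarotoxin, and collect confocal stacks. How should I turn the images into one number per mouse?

I too will be judging a source by a label after time for destruction, when leftovers can pass for survivors. Neurofilament is my radioactive metal, and the unbroken terminal is my living cell. At this stage of anti-GM1 injury it can fragment in place, so brightness would flatter the weak inhibitors and blur the ranking. I have no way to flush the debris out, but I can borrow the botanists' attention to pattern.

I'll fix criteria on pilot tissue, then select at least 100 endplates per mouse with the neurofilament channel off. Working from coded files, I'll record normal, fragmented or absent, tracing doubtful breaks through the stack. My number will be the percentage of all those terminals with normal, continuous branches. Disconnected pieces go down as injured, whatever area they cover.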